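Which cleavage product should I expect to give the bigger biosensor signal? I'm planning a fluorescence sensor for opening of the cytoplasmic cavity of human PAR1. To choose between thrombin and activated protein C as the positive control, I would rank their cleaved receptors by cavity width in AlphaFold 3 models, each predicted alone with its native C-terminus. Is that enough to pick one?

The natural first move is to average the widths and take the larger. But AlphaFold 3 frequently parks the disordered tail of lone human PAR1 inside that cavity, so you could be ranking plugged openings.

Check around 25 models of each. If tails are inside, repeat those seeds with sequences stopping at residue 390 (full-length numbering). Editing the output won't move the helices. Compare width distributions for both lengths, and if either form shifts, rank both using the shortened input. Then try the wider form's protease first in your sensor.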